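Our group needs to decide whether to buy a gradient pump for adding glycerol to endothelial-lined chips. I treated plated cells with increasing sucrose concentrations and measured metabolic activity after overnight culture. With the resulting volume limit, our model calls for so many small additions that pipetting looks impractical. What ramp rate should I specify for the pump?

Hold off on the order, because both the ramp rate and the need for a pump rest on a limit measured with one solute. Sugar seems a clean probe of shrinkage because it avoids ionic injury, yet endothelial monolayers can fare worse in it than in NaCl at the same nominal osmolality. Not every lab sees this, so find out whether your cells do.

Make both solutions in one buffer, covering 500 to 4000 mOsm/kg in increments of 500. Use an osmometer, since treating sucrose as ideal overshoots the highest target by roughly 30%. Expose parallel wells for 15 minutes, restore isotonic conditions, and culture for 24 hours. Divide each well's after-to-before resazurin ratio by that of equally washed isotonic controls.

Select an osmolality at which both curves remain high. Isotonic osmolality divided by this value gives your model's floor for relative osmotically active volume. Correcting overly strong sucrose solutions might relax that floor, but better survival in salt alone does not justify relaxing it. Recalculate the ramp, then verify the entire procedure on chips.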